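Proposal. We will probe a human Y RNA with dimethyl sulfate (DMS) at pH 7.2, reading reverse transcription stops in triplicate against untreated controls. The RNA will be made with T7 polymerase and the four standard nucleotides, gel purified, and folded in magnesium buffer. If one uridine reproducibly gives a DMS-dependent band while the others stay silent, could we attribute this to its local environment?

Review. The inference assumes that residues sharing a letter share their chemistry, which can fail when cells modify a base invisibly to sequencing. In cellular RNA, a DMS-reactive U may be pseudouridine and be mistaken for a structural oddity. Reports are mixed, so such sites need checking there.

That explanation requires the modified base to be present. Your transcript is built from ordinary UTP and meets no modifying enzyme, so it has no pseudouridine to map. Proceed as proposed. Show the band, build folding restraints from A and C, and describe the site as a uridine probably made reactive by its surroundings, without claiming a particular geometry.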